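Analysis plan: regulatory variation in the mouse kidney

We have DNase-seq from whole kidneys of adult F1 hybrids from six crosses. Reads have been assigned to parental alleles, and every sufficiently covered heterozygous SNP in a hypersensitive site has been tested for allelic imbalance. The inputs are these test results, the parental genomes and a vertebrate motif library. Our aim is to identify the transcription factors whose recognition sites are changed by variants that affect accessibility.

The usual first attempt would compare all imbalanced SNPs with all balanced SNPs. That favors factors active throughout the kidney. A podocyte factor acts at few sites, so its enrichment is diluted by unrelated variants and nonfunctional motif matches elsewhere. Matching on GC content leaves this dilution intact. We will therefore test within each cell type's open regions.

1. We will obtain single-cell ATAC data from adult mouse kidney. Unrelated animals will serve, because these data only define regions.
2. We will fit a topic model, threshold each topic's region probabilities and confirm that the retained regions are open in the expected cells. Batch topics will be dropped, and broadly open regions will form separate sets.
3. Within each set, imbalanced SNPs will be the foreground and tested, balanced SNPs the background. **Both must lie inside that set.** Otherwise, the cell type's ordinary motif content could pass for a genetic effect.
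4. We will calculate delta as the motif score of the more accessible allele minus that of the less accessible allele. An absolute delta above 2 will count as altered, with neighboring cutoffs tried because scoring scales differ.
5. For every motif and set, we will apply Fisher's exact test to imbalanced versus balanced and altered versus unaltered. We will correct across all combinations, group redundant motifs and inspect counts before filtering, since real hits may involve only a few dozen variants.
6. We will sum each motif's deltas over each set's foreground. Positive totals suggest opening, and negative totals suggest closing.
7. We will also run the pooled test to capture broad factors. Evidence for the gain from stratifying is limited, so we will compare the two lists.

For each hit, we will check that the affected regions are preferentially open in cells expressing a candidate factor. Establishing which protein acts will require binding or perturbation data, and effects undetected in whole kidney will remain out of reach.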